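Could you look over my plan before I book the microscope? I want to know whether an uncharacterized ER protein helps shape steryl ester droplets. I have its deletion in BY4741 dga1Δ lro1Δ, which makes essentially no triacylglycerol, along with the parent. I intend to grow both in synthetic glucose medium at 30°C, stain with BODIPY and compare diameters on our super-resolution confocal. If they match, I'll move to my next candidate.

Grow the cultures at 37°C, and add a seipin deletion (sei1Δ) in the same background. At 30°C these cells can have few, small droplets, and even seipin loss can look mild, so a match could make you drop a relevant gene. At 37°C droplets are more numerous and sei1Δ shows both tiny and supersized ones, probably in part because of extra steryl ester.

Inoculate overnight precultures at OD 0.1 into inositol-free synthetic medium with 20 g/L glucose. Shake at 200 rpm for 24 hours and check viability. Warming also alters membrane lipids, so keep that in mind when interpreting a hit.

Stain with 1 µg/mL BODIPY 493/503, separate droplets by watershed, and measure those with circularity 0.8–1.0, inspecting the rejects for abnormal clusters. Compare whole distributions in 0.05 µm bins, since the two extremes can cancel in a mean.

The benefit is established for Sei1 and Ldb16 mutants, and your gene may behave differently. Move on only if your mutant matches the parent while sei1Δ is clearly abnormal, and record that a subtler defect remains possible.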